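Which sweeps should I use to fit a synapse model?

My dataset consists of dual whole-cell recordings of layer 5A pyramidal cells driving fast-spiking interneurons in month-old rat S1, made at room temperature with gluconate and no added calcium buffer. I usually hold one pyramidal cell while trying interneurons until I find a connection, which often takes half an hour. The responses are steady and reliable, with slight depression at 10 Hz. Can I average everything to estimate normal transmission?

The half hour spent holding the pyramidal cell is what stands out. At this synapse, presynaptic dialysis apparently raises release probability, even with no added buffer. EPSPs nearly double, failures become rarer, and mild facilitation can become mild depression. Your responses probably look steady because that change has finished.

Label those data as plateau values. Then record new pairs with the interneuron patched first, noting both break-ins. Deliver spike pairs every 7–10 seconds for 50 minutes, rejecting access resistance changes beyond 15%. Plot five-sweep means relative to the last ten minutes, and compare early and late failures and mean EPSP2/mean EPSP1. Fit your model to the early window, which is probably nearer the intact state, and report both.

Support for this explanation is still slim, so test it by swapping partners. Hold an interneuron for at least 45 minutes and bring in a fresh pyramidal cell, then separately do the opposite. The swap that restarts growth identifies the likely source. Layer 2/3 controls cannot substitute, because that connection stays stable.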